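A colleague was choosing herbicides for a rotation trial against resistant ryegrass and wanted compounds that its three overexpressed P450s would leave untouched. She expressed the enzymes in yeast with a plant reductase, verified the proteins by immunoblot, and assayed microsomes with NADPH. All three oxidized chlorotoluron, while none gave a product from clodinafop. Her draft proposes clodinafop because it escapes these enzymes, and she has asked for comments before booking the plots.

The proposal rests on a negative that has not been validated. No enzyme in her run oxidized clodinafop, so nothing shows that the assay could detect that reaction. Chlorotoluron turnover and good immunoblots cannot fill this gap. Some P450s that work on other herbicides give no clodinafop product as microsomes, yet oxidize small amounts in intact yeast. Pinoxaden can behave similarly. Longer exposure might explain this, but that is untested.

Before booking plots, she should induce all three strains and an empty-vector strain, incubate each with clodinafop for 24 hours, and compare the supernatants by LC–MS. She should include a known clodinafop-oxidizing enzyme if one is available. Product above the empty-vector background would overturn her claim, although it would not establish field resistance. A negative becomes persuasive when the clodinafop control works in the same format.

She should keep her microsomes in case nicosulfuron joins the candidates. Intact cells can miss that reaction, so she would begin with microsomes, NADPH, and maize CYP81A9 as the control.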